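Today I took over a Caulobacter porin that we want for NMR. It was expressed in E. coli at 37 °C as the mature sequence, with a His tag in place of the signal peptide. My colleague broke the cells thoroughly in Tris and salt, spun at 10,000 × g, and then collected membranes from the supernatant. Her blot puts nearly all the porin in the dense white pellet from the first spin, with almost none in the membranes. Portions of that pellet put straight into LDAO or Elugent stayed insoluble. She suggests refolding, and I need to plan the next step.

A porin's failure to dissolve can reflect how the sample was treated as well as how the protein folded. In particular, a sarkosyl wash can leave a recombinant porin stuck in detergents that would have extracted it from untreated E. coli membranes. The evidence for that is thin, but after such a wash I would try direct extraction before blaming folding.

This pellet, though, saw only Tris and salt before the test detergents. There was no sarkosyl to strand anything. The construct also lacks a signal peptide, so the protein stays in the cytoplasm, and a dense low-speed pellet is just what I expect from inclusion bodies. My colleague's reading is right, and I will go ahead with refolding.

First I will wash the inclusion bodies with buffer containing a little Triton X-100 to remove membrane contaminants, then with plain buffer. I will dissolve them in buffered 8 M urea, spin out whatever remains and check the supernatant on a gel. If it is dirty, I can purify it on nickel resin while it is still denatured.

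Next I will set up small refolding tests, diluting the protein rapidly, about twentyfold, into buffers containing detergent above its critical micelle concentration. I will vary the detergent, temperature and incubation time, because the best conditions depend on the porin. After spinning out aggregates, I will compare unheated and boiled samples for a mobility shift. Staying in solution is not enough to show that a barrel has formed.

Then I will scale up the best condition, capture the protein on nickel and run gel filtration to look for a single species of the expected size. If we decide to remove the tag, I will test the protease in that detergent on a small aliquot first. Once the purified protein passes both folding checks, I can commit to labelled medium for NMR.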